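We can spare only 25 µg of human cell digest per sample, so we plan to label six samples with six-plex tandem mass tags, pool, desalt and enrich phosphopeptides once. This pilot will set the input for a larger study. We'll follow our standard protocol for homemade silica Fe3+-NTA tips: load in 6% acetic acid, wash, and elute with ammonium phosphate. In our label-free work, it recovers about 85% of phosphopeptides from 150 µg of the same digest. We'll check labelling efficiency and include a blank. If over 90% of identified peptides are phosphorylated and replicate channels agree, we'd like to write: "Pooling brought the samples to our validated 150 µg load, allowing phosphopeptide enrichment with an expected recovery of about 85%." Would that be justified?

Six samples of 25 µg give 150 µg, so the nominal load matches the validated one, apart from handling losses. The question is whether the 85% recovery carries over with it.

If it does, the eluate should be rich in phosphopeptides and replicate channels should agree. Suppose instead that only 40% were recovered. The identified peptides could still be over 90% phosphorylated, because that figure describes the purity of what elutes and says nothing about what escaped. The channels would still agree, because they pass through one tip together and the chemically equivalent tags make each lose the same fraction. Labelling could be complete and the blank clean. Every planned check could therefore pass at either recovery.

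The claim then rests on labelled peptides behaving like unlabelled ones. The digest and tip protocol are unchanged, and desalting should remove most salts and quenched reagent. Desalting does not, however, undo the labelling. Each N-terminus and lysine now carries a bulky group of about 229 Da, which increases hydrophobicity and replaces a primary amine with a tertiary one. The phosphate remains available to bind iron, but capture also depends on the rest of the peptide and on the solvent. With aqueous acetic acid loading and phosphate elution, tagged peptides could bind less well or be retained more stubbornly on the support. The size of any effect is unknown, and the label-free result cannot bound it.

This matters because the pilot will set the larger study's input. If true recovery were half the assumed value, that study would obtain half the phosphopeptide material planned.

The sentence is therefore not justified as written. The supportable wording is: "Pooling gave a nominal 150 µg of labelled digest, matching the load used in our label-free protocol." Before quoting a recovery or fixing the larger input, recovery should be measured on labelled material, by adding equal amounts of tagged phosphopeptide standards before enrichment to one aliquot and after enrichment to another, and comparing their signals.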